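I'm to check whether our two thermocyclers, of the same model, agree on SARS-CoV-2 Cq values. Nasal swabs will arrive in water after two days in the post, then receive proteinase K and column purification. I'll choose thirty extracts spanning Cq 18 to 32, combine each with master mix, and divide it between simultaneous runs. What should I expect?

These specimens sit untreated, and active ingredients can change a mixture while it stands. Even purified single ribosomes from some bacteria turn up paired after dialysis, probably having found partners since separation. In my tubes, nasal RNases may remove viral RNA and delay Cq. If I wanted patients' viral loads, I'd have proteinase K in the water before the swab went in.

My question, though, concerns the difference between two halves of one reaction mix. Anything lost in the post is gone before the split, so both machines get the same input. If they perform alike, the paired values should agree within replicate scatter. I'll keep the collection routine and run the comparison as planned.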